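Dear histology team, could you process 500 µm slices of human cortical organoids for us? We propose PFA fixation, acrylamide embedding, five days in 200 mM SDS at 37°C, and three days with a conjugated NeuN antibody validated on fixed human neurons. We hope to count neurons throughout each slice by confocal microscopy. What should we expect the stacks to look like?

The usual worry would be whether the antibody recognises human protein, but your validation covers that. What catches our attention is a lengthy treatment chosen without trying a shorter one. Useful yield often rises with treatment and then falls. When ketones in natural organic matter are labeled for mass spectrometry, an intermediate reagent dose outperforms a large excess, though nobody knows why.

Your equivalent of dose is time in detergent. We suspect you could get transparent slices with convincing surfaces and weak interiors. Counts would run low, and you might wrongly infer that the organoids have few neurons inside.

Our basis is mouse brain of the same thickness and preparation, where one to two days can give the best labeling and three already gives less depth, probably owing to epitope damage. Findings are inconsistent across labs, and organoids may have another optimum. Please supply matched slices from three organoids for one, two, three and five days of clearing. We will stain for 18–24 hours, hold imaging settings constant, and plot background-corrected signal against depth. Use the duration whose labeling is both deep and bright, even if another looks clearer.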